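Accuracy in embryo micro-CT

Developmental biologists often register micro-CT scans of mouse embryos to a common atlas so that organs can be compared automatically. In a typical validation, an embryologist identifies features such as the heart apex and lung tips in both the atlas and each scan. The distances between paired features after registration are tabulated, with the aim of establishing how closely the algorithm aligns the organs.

These distances may mostly measure the embryologist, whose error can be several times the algorithm's. Repetition cannot uncover her consistent misplacements. Instead, deform the atlas realistically to create a scan whose true mapping back, G, is known. Let the algorithm estimate that mapping, T, while she marks the scan blind. For atlas point a, true scan position s and mark h, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| separately. Simulated algorithm error is optimistic, and real scans yield only the combined quantity.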